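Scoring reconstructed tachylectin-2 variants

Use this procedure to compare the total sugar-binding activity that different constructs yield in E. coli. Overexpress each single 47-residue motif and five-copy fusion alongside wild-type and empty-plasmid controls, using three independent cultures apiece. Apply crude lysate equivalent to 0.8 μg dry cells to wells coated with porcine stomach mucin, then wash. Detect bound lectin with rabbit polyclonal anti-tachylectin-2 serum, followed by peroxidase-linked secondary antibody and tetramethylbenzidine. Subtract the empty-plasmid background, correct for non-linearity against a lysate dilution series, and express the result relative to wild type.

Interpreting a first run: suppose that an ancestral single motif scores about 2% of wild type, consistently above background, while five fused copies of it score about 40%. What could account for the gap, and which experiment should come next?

I'll follow the motif from ribosome to colour. A 47-residue chain must find four partners to form the five-bladed propeller, and while waiting it can be degraded or aggregate. The fusion carries its partners with it. At lysis, aggregated material contributes little activity, and on dilution and washing, loose pentamers may dissociate and leave the well. These are real losses of functional yield, which is what the assay scores.

Next comes the antiserum. Could it distort the comparison? It may recognise ancestral sequences less well than wild type, shifting both percentages. But these two constructs contain the same motif, so most epitopes are shared. Junctions and termini might change recognition modestly, but hardly twentyfold.

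I also wonder whether mucin misrepresents binding to cell surfaces. Its clustered sugars reward multivalent binding, so absolute scores may differ on cells. However, cell surfaces are multivalent too, and the assembled constructs should present essentially the same sites. A reversed ranking is unlikely, and the question concerns yield from E. coli anyway.

I would therefore read the roughly twentyfold gap as real, most likely because fusion gives more folded, assembled, soluble protein. It does not establish higher affinity per site. Next I would measure each construct in total, soluble and pellet fractions, using Tricine gels and blots calibrated with its own purified protein, then compare binding at equal motif concentration, with free N-acetylglucosamine as a specificity control. Similar activity per motif would implicate yield. A remaining deficit would point to assembly or binding, which size-exclusion chromatography would help separate.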